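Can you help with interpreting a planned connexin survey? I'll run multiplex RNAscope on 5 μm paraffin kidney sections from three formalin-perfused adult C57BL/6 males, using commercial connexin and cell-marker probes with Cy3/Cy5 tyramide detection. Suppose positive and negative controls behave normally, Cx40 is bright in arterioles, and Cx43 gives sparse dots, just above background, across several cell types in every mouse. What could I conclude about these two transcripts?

RNAscope typically tiles a transcript with about twenty probe pairs, only a few of which must bind to produce an amplified dot, so abundance is read mainly from dot counts. An inefficient Cx43 probe could mimic low expression only if most pairs failed, which is unlikely for a commercial set when your controls and Cx40 show that the RNA is accessible and detection works.

You could conclude that Cx40 mRNA is abundant in arterioles, while Cx43 mRNA is present at low levels across several cell types in these adult male kidneys. Report dots per marker-identified cell for each mouse alongside the negative control, using signal area where Cx40 dots merge.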